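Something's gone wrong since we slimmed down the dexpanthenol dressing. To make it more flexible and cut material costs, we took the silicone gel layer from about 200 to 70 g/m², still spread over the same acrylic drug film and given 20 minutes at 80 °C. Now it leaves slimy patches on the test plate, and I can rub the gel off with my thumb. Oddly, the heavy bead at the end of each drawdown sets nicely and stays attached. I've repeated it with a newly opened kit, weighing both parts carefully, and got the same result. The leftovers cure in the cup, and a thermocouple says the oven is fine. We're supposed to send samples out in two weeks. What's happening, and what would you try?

The gel is most likely now too thin to cure on your drug film. Something in the film, probably residual solvent, another acrylic residue or dexpanthenol, is inhibiting the gel's platinum catalyst. The thick bead has enough catalyst to cope, but 70 g/m² doesn't. On acrylic, even 100 g/m² can be borderline, though the limit depends on your materials and cure.

Coat 70 g/m² onto plain polyester, drug-free acrylic and your drug film. Failure only on the drug film implicates dexpanthenol, while failure on both acrylics implicates the adhesive.

Try drying the acrylic to under 1% residual solvent, adding supplier-recommended catalyst and heating immediately after spreading. Keep curing the gel directly on the drug film, because gel cured separately and then laminated tends to anchor poorly and can stay behind on removal.

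For your deadline, run 130, 150 and 180 g/m² alongside. Send the thinnest that reliably passes rub, peel and drug release tests, keeping 200 as the fallback.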